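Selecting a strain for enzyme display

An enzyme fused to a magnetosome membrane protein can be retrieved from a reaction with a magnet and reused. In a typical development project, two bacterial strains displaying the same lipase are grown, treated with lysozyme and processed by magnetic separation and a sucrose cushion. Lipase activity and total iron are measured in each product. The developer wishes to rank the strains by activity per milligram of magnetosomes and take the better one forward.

Such a ranking may reflect how easily each strain breaks open. Surviving cells can accompany magnetosomes through repeated magnetic separations and even 60% sucrose. They add unreleased crystals and much other iron, since only about 25–45% of cellular iron may be magnetite. The tougher strain can then appear to make more particles with less enzyme on each.

For every batch, obtain the unlysed fraction u from counts of DNA-stained cells before and after treatment. Iron overstates free particles by the factor 1 + k × u / [f × (1 − u)]. Unless they have been measured, use 0.25–0.45 for the magnetite fraction f and 0–1 for k, which is cell recovery divided by free particle recovery. When one cell in ten survives and k is 1, particle mass is overstated by roughly 25–45%, lowering apparent specific activity by about 20–30%.

The factor is an unvalidated estimate, useful for judging whether a ranking is secure. Confirm purity across many low-magnification electron micrographs. Where cells persist, disrupt mechanically in the cold, treating both strains alike, then repurify and remeasure activity and iron before selecting one.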